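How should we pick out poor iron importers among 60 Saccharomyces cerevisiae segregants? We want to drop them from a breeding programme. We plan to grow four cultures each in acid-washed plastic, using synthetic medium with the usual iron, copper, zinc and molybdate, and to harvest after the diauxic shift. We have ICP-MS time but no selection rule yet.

Best answer: Stray metal from vessels is the usual fear, but your acid-washed plastic covers that.

The harder problem is that you want to detect faulty delivery of something cells regulate. A controlled stock can hold steady while its supply falters, and the disturbance may show only in something left uncontrolled. Rank these segregants by iron alone and you could keep the very strains you meant to discard.

In well-fed yeast, defective high-affinity iron uptake can raise molybdenum, which yeast doesn't need, while iron, copper, manganese and zinc look normal. Nobody knows why, and the evidence is narrow. Under other conditions iron or copper does fall.

So first confirm that Mo rises in FET3, FTR1 and CTR1 deletions under your protocol. Then measure a full panel, normalize for biomass and plate, and flag Mo above a robust Z of about 3.5, or Fe or Cu below −3.5. Read high Mo first as possible iron shortage, including shortage from poor copper supply, with mitochondrial trouble as the main alternative. Test flagged strains under iron chelation, and for rescue by iron or copper, before dropping them.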